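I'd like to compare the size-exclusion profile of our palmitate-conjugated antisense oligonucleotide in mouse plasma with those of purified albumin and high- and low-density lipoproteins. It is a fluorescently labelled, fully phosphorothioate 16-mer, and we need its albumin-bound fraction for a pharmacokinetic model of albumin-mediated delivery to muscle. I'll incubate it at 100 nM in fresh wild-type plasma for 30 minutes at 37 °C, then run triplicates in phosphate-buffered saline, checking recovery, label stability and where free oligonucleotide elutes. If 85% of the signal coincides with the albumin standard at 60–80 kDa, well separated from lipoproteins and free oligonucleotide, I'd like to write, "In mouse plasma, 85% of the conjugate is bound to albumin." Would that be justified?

The proposed sentence requires both that the profile reflects binding in plasma and that the carrier at 60–80 kDa is albumin. The recovery, label and free-oligonucleotide checks address column losses, released dye and unbound conjugate, and the standards distinguish lipoproteins. None identifies the protein within the peak.

Abundance appears to favour albumin, which at roughly 500 µM exceeds the conjugate 5,000-fold. However, partitioning depends on each protein's concentration divided by its dissociation constant. Palmitate provides albumin binding, but a phosphorothioate backbone can bind other plasma proteins tightly. For illustration, albumin with a dissociation constant of 10 µM has a binding weight of 50, whereas a protein at 1 µM with a constant of 10 nM has a weight of 100. That minor protein would carry about two-thirds of the conjugate and, being in tenfold excess over 100 nM, would not saturate.

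Such a competitor could occupy the same peak. Size exclusion poorly resolves albumin from proteins such as transferrin, hemopexin and potentially histidine-rich glycoprotein, whose affinity for polyanions makes it a credible candidate.

The separation adds another bias. A run dilutes the sample and lasts many minutes, whereas micromolar complexes commonly exchange within seconds or less. Conjugate could therefore move from albumin to tighter binders during the run. Triplicates would reproduce either error, and binding to purified albumin would show only that albumin can bind without competition.

The sentence is therefore not justified. The result would support "85% of the recovered fluorescence co-eluted with albumin at 60–80 kDa." Before assigning that signal to albumin, test whether an albumin-specific antibody in excess removes or shifts it, relative to control antibody, and keep 85% out of the model as an albumin-bound fraction until it is supported by an equilibrium measurement comparing intact and albumin-depleted plasma.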